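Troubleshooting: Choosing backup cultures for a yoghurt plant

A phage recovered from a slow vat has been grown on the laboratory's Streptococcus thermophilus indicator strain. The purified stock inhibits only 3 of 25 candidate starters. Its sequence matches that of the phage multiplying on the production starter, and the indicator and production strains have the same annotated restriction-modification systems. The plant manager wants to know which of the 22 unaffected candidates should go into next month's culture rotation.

Likely problem: The candidates were challenged with phage made by the indicator, but in the plant they will meet phage made by the preceding starter. Changing the producing strain can alter spot-test coverage severalfold, even from about a tenth to over two thirds of a panel. Neither matching sequences, matching defence annotations nor CsCl purification excludes this. Many apparently resistant backups could be vulnerable.

Remedy: Grow the plaque-purified phage separately on the indicator, the production starter and any other permissive strain used in the plant. Spot these stocks on all 25 candidates at equal titre in triplicate, recording clear, turbid and absent zones.

Wherever a zone appears, plate dilutions, because clearing alone does not prove replication. Calculate efficiency of plating by dividing the titre on the candidate by that stock's titre on the indicator.

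Decision: Prefer candidates that resist every stock, giving most weight to phage grown on the starter they will follow. Large shifts are thinly documented and may not occur here, particularly if candidates lack the receptor. Confirm the shortlist with milk acidification tests containing filtered plant whey.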